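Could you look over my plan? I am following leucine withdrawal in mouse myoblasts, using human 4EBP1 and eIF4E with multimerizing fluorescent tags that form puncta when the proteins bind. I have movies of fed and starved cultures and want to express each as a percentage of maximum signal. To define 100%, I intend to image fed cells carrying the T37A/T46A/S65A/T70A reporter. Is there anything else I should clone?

Yes, make a version with every 4EBP1 serine and threonine changed to alanine. Your four-site mutant can still gain puncta when mTORC1 is inhibited, probably through additional phosphorylation sites, so its fed signal would set the maximum too low and inflate your percentages. Replacing the RAIP docking motif, residues 13–16, with alanines is a less thoroughly characterized alternative. Results differ between labs, so check in your myoblasts. Compare vehicle with 50 nM Torin1 for about 12 hours at matched expression, confirm that wild type responds, and accept only a control that scores equally high in both conditions.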